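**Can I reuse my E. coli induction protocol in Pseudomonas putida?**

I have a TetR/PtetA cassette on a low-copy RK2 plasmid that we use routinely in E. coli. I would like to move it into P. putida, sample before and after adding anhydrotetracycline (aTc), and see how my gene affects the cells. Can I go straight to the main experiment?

**Best answer:** A quick before-and-after comparison could tell you that your gene does nothing when it was actually expressed in both samples. A cassette of this type is known to be regulated in E. coli but effectively stuck on in an EM42-derived P. putida strain, even on RK2. Nobody knows why.

Not every lab sees this. Other Tet designs, some with the same name, give anything from a leaky twofold to several hundredfold induction in P. putida. You need to measure yours.

Clone GFP into that same cassette and backbone, and transform both your strain and E. coli. Split three independent transformants of each between no inducer and 0.5 µM aTc, and grow them for 2 h beside empty-vector cells. Read them by cytometry and calculate, for each host:

Fold induction = (induced − empty vector) / (uninduced − empty vector).

E. coli should respond, which verifies your plasmid and aTc. If P. putida lights up only with aTc, run your experiment. If it is already bright without aTc, try a different regulator and repeat this test first.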